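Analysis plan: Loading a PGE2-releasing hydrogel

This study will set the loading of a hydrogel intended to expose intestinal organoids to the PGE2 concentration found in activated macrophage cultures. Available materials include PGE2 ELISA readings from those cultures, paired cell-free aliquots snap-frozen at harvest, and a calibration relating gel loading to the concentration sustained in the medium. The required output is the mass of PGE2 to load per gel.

The usual first choice would be to enter the mean ELISA value into the loading calibration. However, these kits can overestimate PGE2 from activated macrophages, probably through recognition of other cyclooxygenase products, and that error would pass into every gel. Linear dilution and good spike recovery cannot rule it out. The target will therefore come from isotope-dilution liquid chromatography with tandem mass spectrometry (LC-MS/MS).

1. Each 1 mL sample will receive 2 ng of PGE2-d4 before extraction to compensate for losses. Medium blanks and known PGE2 spikes will accompany the batch.
2. Lipids will be extracted with acidified isopropanol and hexane, again with hexane, and finally with chloroform and methanol. The organic fractions will be pooled, dried and reconstituted in 100 µL methanol.
3. Following C18 separation, negative-mode detection will use m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4. Authentic standards must demonstrate resolution from PGD2, which the transition cannot distinguish.
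4. Peaks will be rejected if they have fewer than seven points or a signal-to-noise ratio below five.
5. A concurrent standard curve will translate PGE2/PGE2-d4 area ratios into nanograms, which will be divided by the initial volume. The mean concentration, at 2.84 nM per ng/mL, will be entered into the calibration to give the loading.
6. Because the discrepancy is not seen consistently across laboratories, the analyst will compute the ELISA to LC-MS/MS ratio for every pair. Ratios near one will support the kit in this system. Otherwise, it will serve only as a relative prostaglandin measure. No correction will be carried to other cells or treatments.

Should LC-MS/MS prove unavailable, the readings will be labeled immunoreactive prostaglandins and taken as a probable ceiling. Gels will then deliver a descending threefold series covering about a hundredfold range, and none will be described as matching macrophage output.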